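Anyone coaxing mouse pancreatic organoids back into making digestive enzymes would assume that fading duct markers mean the recipe is working. Yet I read that they fade even when the two triggering drugs are left on too long, which, for unknown reasons, blunts the later rise in enzyme gene expression.

My other reading was on replacing gut bacteria in mice. After antibiotics, total bacterial numbers rebound within days, even with no transplant, while a donor community given by tube needs about a week to establish. Both readouts look good whether or not the harder part has been accomplished. Now for my own job.

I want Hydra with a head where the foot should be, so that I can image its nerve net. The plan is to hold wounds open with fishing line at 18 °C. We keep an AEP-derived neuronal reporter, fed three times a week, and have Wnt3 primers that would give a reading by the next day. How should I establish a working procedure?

If I optimise on Wnt3, I too will be trusting an opening response that can survive the failure of everything after it. Wnt3 is my duct marker or bacterial total, and the head is my enzyme output or donor community. I could approve a procedure and have nothing to image.

The analogies can't tell me what blocks the later steps, and waiting longer is no established cure here. Basel, 105 and AEP all raise Wnt genes after twelve hours of transverse impalement, but only Basel and 105 make ectopic heads. I expect AEP to fail with lengthwise threading too, though that is an extrapolation. Even responsive animals need a second cut for aboral heads, probably because the regenerating oral end recovers its inhibitory power first.

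So I'll begin with Basel, remove head and foot, and immediately thread the line lengthwise. After twelve hours I'll withdraw it and cut off the oral half, then count ectopic tentacles on day four. Transversely impaled Basel without head or foot will be my positive control, and impaled intact animals my negative. Our reporter's parental stock will run alongside, and I'll book imaging for the reporter only if that stock grows heads.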